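On a quick reading, I would have cleared the transposase of killing its host bacteria, since its gene was switched off. Yet cells carrying a hyperactive version of this DNA-moving enzyme, along with its mobile element, can die out before induction. Trace expression probably wrecks the plasmid or essential genes.

Fly transgenes encoding several Wnt developmental signals can also kill, even without the activator supposedly needed to express them. A small leak of a potent product is again the likely explanation. In both, turning something down has apparently been confused with removing it.

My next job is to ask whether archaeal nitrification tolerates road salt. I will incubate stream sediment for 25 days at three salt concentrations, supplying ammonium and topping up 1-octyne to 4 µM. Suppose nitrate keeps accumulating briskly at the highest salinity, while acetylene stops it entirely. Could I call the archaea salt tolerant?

I would be excusing the bacteria because they are inhibited, just as I excused the repressed enzyme. Octyne corresponds to the genetic switch, and bacterial ammonia oxidation to the leak, although why octyne can fail in sediment is unknown. Bacteria can stay substantially active despite top-ups, so salt-tolerant bacteria could hide a complete archaeal collapse. Acetylene blocks both groups and cannot distinguish them.

I need uninhibited, octyne, acetylene and no-ammonium bottles at every salinity, with starting and final amoA gene counts for both groups. Bacterial increase accompanying nitrate production under octyne would indicate incomplete inhibition. I would then fit a growth model across treatments, estimating residual bacterial activity for each sediment and salinity. Until then, I can claim only octyne-resistant nitrification, which may include bacteria.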